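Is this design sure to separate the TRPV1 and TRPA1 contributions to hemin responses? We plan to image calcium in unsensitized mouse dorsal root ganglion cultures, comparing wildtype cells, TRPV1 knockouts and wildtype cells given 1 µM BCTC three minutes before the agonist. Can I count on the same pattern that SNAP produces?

The design is right, but don't count on that pattern. With SNAP, TRPV1 deletion almost erases TRPA1-mediated responses that acute blockade mostly preserves. Findings vary among labs using different agonists, and many TRPV1 knockout neurons do respond to hemin.

Run your three groups as a pilot, measuring both response size and the number of responders. If BCTC and deletion match on both, interpret the knockout as usual. If deletion removes something BCTC spares, the knockout alone cannot assign it to TRPV1, so add 100 µM AP-18 to BCTC-treated wildtype cells to test for TRPA1.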